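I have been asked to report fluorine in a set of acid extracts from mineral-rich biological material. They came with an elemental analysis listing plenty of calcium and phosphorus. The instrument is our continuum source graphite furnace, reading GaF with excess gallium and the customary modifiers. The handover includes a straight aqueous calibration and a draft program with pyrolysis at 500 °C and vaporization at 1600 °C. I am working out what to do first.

Calcium and phosphorus alongside a 1600 °C vaporization step are what catch my eye. I only need 1200–1300 °C to make GaF efficiently. Beyond that, calcium probably starts atomizing and diverting fluorine into CaF, and I could lose about a fifth of my recovery. Phosphate's overlapping absorption grows with heat too, biasing results upward. The straight calibration tells me nothing about either, since the standards lack both.

My first job is therefore a temperature scan from 1000 to 1600 °C on an extract and a standard. I will choose a point slightly beyond the maximum, expecting about 1300 °C. The sizes of these effects are thinly documented, so I will measure 0.1 mg/L fluoride alone, with calcium, and with phosphate at my samples' levels.

Then I will dilute toward 0.1 mg/L and quantify by standard addition. That handles changes in sensitivity but leaves spectral overlap, and phosphate can read high even at the cooler setting. If I still see structured background, I will dilute further, as far as the blank allows.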